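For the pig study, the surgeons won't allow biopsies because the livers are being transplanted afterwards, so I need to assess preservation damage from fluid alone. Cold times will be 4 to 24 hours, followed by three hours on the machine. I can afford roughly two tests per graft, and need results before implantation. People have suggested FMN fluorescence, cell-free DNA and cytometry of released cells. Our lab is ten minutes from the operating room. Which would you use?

I'd use FMN, and spend the second test on perfusate AST. FMN reflects mitochondrial injury, takes minutes and costs very little, while AST gives an independent measure of hepatocyte damage. The evidence for FMN is strongest in hypothermic oxygenated perfusion, so if you run warm with blood, give more weight to lactate clearance and bile pH, assuming you have a blood gas machine.

Take the FMN sample at 30 minutes, keep it dark and cold, spin it, and read it in a black plate at about 450 nm excitation and 525 nm emission. Make the blank and standards in your own perfusate, since riboflavin and haemoglobin interfere. Sample AST at two hours, leaving an hour for transport and analysis. Keep the flush and circuit volumes constant and normalise to liver weight. Published human cutoffs may not transfer, so relate your values to recipient outcomes before rejecting grafts on them.

Cell-free DNA by qPCR is tight for your window, though a quick fluorescent dye assay could replace AST if you have no analyser. Cytometry is worthwhile if you need to know which cell types are injured, but it is slower and the least validated.

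Freeze spare supernatant from the first flush and each hour, so you can add tests when money allows.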